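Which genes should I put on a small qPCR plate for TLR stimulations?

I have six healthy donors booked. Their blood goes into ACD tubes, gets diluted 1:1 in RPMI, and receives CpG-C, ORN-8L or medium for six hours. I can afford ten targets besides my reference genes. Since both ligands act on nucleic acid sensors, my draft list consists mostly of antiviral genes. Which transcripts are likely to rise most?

Best answer: Give six slots to IL1B, IL1A, IL6, TNF, CCL3 and NFKBIA. Both your ligands are oligonucleotides, and in this preparation you should expect mainly IL-1/NF-κB inflammation, with little or no interferon signature. Receptor biology and experience with isolated mononuclear cells (PBMCs) can mislead because ligand chemistry and sample matrix also matter.

Use the remaining slots for IFIT1, ISG15, MX1 and RSAD2. For each set separately, calculate the percentage of genes up at least twofold over that donor's medium well.

Add R848 to test interferon production and IFN-α to test responsiveness. The small molecules R848 and R837 do induce interferon signatures in such blood, so switch to one if that is your goal, accepting inflammation too with R848.

The evidence is thin and labs disagree, so first titrate both oligonucleotides in blood and PBMCs from the same people. If they induce interferon only in PBMCs while the blood controls work, suspect the matrix. Rule out endotoxin before crediting the inflammation to your ligands.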